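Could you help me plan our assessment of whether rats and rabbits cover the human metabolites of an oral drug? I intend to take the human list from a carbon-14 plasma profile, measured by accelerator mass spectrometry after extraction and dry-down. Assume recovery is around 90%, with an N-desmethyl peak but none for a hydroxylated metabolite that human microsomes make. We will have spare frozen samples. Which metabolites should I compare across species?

Settle the human list first, because a metabolite omitted there never gets a coverage assessment. An unstable hydroxylated metabolite can circulate and still leave no radioprofile peak, probably by being lost in the extended sample preparation. Your recovery figure accounts for label only, and the remaining tenth has room for a whole metabolite.

Keep the spare samples unpooled and frozen. Add microsomal incubate to blank plasma, then send one half through your entire procedure and the other through one cold protein precipitation with no dry-down. On a single LC-MS, determine replicate ratios of the hydroxylated and N-desmethyl metabolites to parent. A smaller hydroxylated ratio after the entire procedure establishes loss. An equivalent N-desmethyl increase points to conversion, which would overstate the human exposure your animals must cover. Make no adjustment without evidence.

Next, try direct LC-MS on just-thawed human samples, choosing the cold preparation if it retains the metabolite. If you find it, record it as circulating but unquantified. Add it to the species comparison, and use a calibrated assay with stability controls before quoting its exposure.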